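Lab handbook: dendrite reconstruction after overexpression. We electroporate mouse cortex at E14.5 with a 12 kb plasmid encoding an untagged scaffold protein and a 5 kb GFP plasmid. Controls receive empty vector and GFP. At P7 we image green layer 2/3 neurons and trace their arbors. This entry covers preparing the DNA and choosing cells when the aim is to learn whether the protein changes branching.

1. Match all plasmids in length and supercoiling. Small, supercoiled DNA appears to penetrate farther from the ventricle, so GFP also marks earlier-born, deeper neurons, while the large construct favors later-born, superficial ones. Dilution predicts the reverse, and equal molarity does not remove the bias.
2. Stain existing sections for the scaffold protein before tracing, because green cells lacking the construct can mask a branching effect.
3. Confirm co-expression with a size-matched fluorescent pair, since the supporting evidence comes from few brains. Reserve mismatched lengths for labeling staggered cohorts.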